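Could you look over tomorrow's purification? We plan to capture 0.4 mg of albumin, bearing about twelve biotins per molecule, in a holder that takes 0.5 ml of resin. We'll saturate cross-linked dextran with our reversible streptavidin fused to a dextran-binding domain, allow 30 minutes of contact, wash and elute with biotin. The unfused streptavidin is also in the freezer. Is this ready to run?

Weak retention is the usual fear with this resin, but that concerns singly biotinylated proteins, and yours has plenty of biotins.

What stops me is that the bed cannot grow, and nobody has counted its sites. Attaching a binder by a dedicated handle keeps it accessible, but the handle probably uses room that other binders could have filled. A full surface can therefore be a sparse one.

Your dextran will hold only about 5 nmol of tetramer per ml. At 1.5 albumins each, the holder fills at roughly 0.24 mg, leaving some 40% of your sample to wash away.

Amine-couple the unfused protein to agarose at 1 mg/ml instead. Each tetramer catches only about one albumin, but with 15 nmol/ml the product of density and binding is twice as large. Your bed should then saturate near 0.49 mg, making 0.4 mg a reasonable 80% load. Confirm this first by overloading one column and measuring flow-through, washes and eluate.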